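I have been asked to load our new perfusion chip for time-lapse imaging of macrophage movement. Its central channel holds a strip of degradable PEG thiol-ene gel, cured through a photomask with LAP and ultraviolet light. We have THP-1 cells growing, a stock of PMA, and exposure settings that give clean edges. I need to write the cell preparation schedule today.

The channel is still a radical-cured gel, so the state of the cells at loading matters. If I make macrophages in a dish and then inject them, many could die at an exposure that monocytes handle well. I will therefore load suspension monocytes, cure the strip, and only then supply 200 nM PMA for 72 hours, washing it out before imaging. Labs have had mixed outcomes, and I cannot assume this carries over to our chip. I will try each order in spare channels and count live and dead cells first.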